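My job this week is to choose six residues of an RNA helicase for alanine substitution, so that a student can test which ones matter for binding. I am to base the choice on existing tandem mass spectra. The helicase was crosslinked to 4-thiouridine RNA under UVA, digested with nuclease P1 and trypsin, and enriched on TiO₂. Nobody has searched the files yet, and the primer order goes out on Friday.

A rushed shortlist could omit the best contacts, because assuming P1's single phosphate per nucleotide excludes what may be the commonest adduct. I will search for 4-thio-UMP − H₂S + HPO₃ (+385.9916 Da) together with the expected +306.0253 Da. Dinucleotide entries would not catch it. This two-phosphate form withstands protein phosphatase, which points to the extra phosphate being on the nucleotide, so I should not dismiss its matches as phosphopeptides. Its share may differ in our sample, so I will count both forms and inspect each candidate's fragments before ordering primers.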